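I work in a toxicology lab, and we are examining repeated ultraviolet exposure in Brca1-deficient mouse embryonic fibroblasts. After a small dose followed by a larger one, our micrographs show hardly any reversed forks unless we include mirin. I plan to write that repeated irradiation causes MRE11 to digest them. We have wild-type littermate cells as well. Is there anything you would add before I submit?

Yes, add two experiments. Your first dose may encourage repriming, and mirin reduces the resulting visible gaps and might favor reversal, producing rescue without digestion. Evidence comes from few lines, so test yours. Measure nascent-tract loss on fibers using your irradiation schedule, with and without mirin. Then score reversal and internal gaps without mirin in both genotypes after single and repeated exposure. Keep your claim if tracts shorten and mirin prevents it. Intact tracts, more gaps and falling wild-type reversal support reduced formation. Until then, write only that reversal frequency is mirin-sensitive.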